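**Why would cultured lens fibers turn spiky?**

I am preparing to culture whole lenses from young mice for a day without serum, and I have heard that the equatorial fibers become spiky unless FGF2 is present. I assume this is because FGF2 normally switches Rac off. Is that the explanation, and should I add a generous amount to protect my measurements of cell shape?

The fibers do lose their hexagonal bases and grow extra protrusions, and those protrusions depend on Rac. Whether FGF2 lowers Rac activity is unresolved, as it might instead relieve culture stress or crowd the tips through growth.

Use just 1 ng/mL. Even that suppresses normal protrusions on slightly older fibers, and 5–25 ng/mL tightens tip packing, so avoid explant doses. Compare phalloidin-stained controls with freshly fixed lenses, zone by zone. If spikes persist among the hexagons, first try fresh stock or more FGF2. If lamellipodia you need are missing, try less.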